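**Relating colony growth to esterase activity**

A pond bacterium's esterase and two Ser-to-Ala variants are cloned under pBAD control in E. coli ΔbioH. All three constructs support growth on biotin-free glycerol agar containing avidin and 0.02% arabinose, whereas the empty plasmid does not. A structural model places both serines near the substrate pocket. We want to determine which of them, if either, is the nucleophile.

Let S be the uninduced wild type's capacity to supply biotin, D the demand, and f a mutant's relative activity. Assuming proportionality, uninduced growth requires fS ≥ D. Arabinose boosts expression about fiftyfold, giving 50fS ≥ D.

Because D is tiny, even a nucleophile mutant may satisfy the second condition. Growth occurs only with induction when

D/(50S) ≤ f < D/S.

Therefore, score on glycerol without arabinose, provided the wild type grows there (S ≥ D). A variant requiring induction is consistent with nucleophile loss. Instability also lowers supply, so confirm with purified enzyme at several concentrations.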